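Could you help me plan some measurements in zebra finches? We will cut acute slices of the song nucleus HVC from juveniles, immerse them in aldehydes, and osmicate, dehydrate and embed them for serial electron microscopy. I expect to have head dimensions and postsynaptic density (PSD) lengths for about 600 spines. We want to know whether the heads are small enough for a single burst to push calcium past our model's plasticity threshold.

Spine head size can depend on tissue preparation. In acute slices of mouse cortex, chemically fixed, dehydrated heads are about a fifth narrower than high-pressure frozen heads, while PSD length is not detectably different. That could nearly halve the volume receiving your calcium. Findings vary among labs, and the effect isn't established for finch HVC, so treat it as something to check.

1. Start by finding out whether it could change your answer. Run the model on raw geometry, then with head length and diameter multiplied by 1.22 and volume by 1.81. Keep PSDs unchanged. The volume factor assumes equal scaling along all axes and magnifies any error in the linear factor. If both runs support the same conclusion, report raw values and stop.

2. If they disagree, dissect HVC from several birds in medium you have verified is isotonic. Within minutes, chemically fix half of each sample and high-pressure freeze the rest for freeze-substitution.

3. Using coded images, measure a few hundred head cross-sectional areas and PSD lengths per half.

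4. Calculate frozen-to-fixed ratios of medians for each bird, since the distributions will overlap in any case. Keep raw values if the ratios sit tightly around 1. Continue if they shift consistently by more than their scatter. Otherwise, add birds.

5. Find the multiplier k for fixed head areas that minimizes χ² against the frozen distribution. Multiply head length and diameter by √k and volume by (√k)³. Scale PSDs separately, and only if their own lengths differ.

This matches your geometry to frozen tissue, but it hasn't been established to improve predictions, and neither size counts as native without a live reference. Report the threshold result with both raw and calibrated heads. If you cannot get access to a freezer, report it at ×1 and ×1.81 head volume, noting that the factor comes from mice.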